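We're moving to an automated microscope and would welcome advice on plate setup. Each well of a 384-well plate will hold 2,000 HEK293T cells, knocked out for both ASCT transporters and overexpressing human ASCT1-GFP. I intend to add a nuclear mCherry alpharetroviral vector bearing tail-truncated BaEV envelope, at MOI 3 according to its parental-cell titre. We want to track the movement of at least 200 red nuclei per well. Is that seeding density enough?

At that dose, expect only a couple of red nuclei per well. Your titre largely reflects ASCT2, and BaEV entry through human ASCT1 in such cells is hundreds of times poorer, whichever instrument counts them.

Should BaEV be required, first measure the positive fraction across at least 100,000 target cells on day 3, subtracting identically treated double-knockout background. Spinning at 1,200×g and 23 °C for 2 hours helps several-fold, but would still leave you well short. Since tracking only requires a label, switch to VSV-G, which enters without ASCT2.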